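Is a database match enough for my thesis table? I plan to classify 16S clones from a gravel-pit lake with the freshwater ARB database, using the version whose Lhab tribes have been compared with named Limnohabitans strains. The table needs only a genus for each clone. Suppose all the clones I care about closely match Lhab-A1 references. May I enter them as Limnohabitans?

A clone takes its label from its closest reference, so the genus call is sound when that reference's tribe lies inside one genus. This breaks down for Lhab-A2 in your version, which mixes a Limnohabitans lineage with one related to Polaromonas. Those matches would stay at Comamonadaceae unless realignment with neighbouring genera supported more.

Yours are all Lhab-A1, though. That tribe divides into LimB and LimC, both within Limnohabitans, so either gives the same answer and you need no extra tree. Go ahead and enter Limnohabitans for every one.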